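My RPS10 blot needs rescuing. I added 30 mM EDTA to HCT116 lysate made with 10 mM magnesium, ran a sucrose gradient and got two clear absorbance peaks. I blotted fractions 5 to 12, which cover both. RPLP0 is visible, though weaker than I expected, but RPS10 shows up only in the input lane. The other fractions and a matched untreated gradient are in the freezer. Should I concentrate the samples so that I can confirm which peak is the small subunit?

Thaw fractions 1 to 4, including the loading zone, because your RPS10 is probably there. At this dose, EDTA appears to release virtually all of it from the small subunit, so concentrating the peak is unlikely to help. Partial release could also explain your weak RPLP0.

1. Extract RNA across both gradients and identify the subunits by 18S and 28S rRNA. Expect the treated ones to sit higher, since they are less compact.
2. Verify that the rRNA is intact and that treatment removed the polysome and 80S peaks.
3. Repeat the blots with every fraction and input. Full-length RPS10 above the 18S peak then indicates release rather than degradation.
4. Correct each signal for the share of the fraction loaded. Divide the amount in light fractions without the matching rRNA by the total to estimate release.

This behavior has not been established across cell lines, so those blots are also your check for HCT116. Adopt a different small-subunit antibody only after its signal has followed 18S under your conditions.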